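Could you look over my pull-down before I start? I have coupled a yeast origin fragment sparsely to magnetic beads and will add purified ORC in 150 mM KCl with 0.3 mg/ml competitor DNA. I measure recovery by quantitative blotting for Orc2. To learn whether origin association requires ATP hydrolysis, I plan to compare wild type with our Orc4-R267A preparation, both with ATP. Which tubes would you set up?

Make your main pair wild type with ATP and wild type with ATPγS, which suppresses hydrolysis yet supports comparable binding. Despite its normal footprint in mild buffer, R267A loses ATP-stimulated binding under conditions like yours, so poor recovery would exaggerate the need for hydrolysis.

Add a nucleotide-free tube, and repeat all three conditions with the mutant, since the defect is known from gels and needs checking on beads. Stay below saturation and express recovery relative to wild type with ATP. Base your conclusion about hydrolysis on the wild-type pair.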